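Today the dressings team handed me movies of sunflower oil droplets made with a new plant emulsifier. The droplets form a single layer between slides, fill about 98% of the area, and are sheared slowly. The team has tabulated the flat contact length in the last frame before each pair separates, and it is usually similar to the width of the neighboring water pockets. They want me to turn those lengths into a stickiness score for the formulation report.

A last flat length of about one junction width catches my eye, because droplets with no adhesion can show exactly that. The score assumes that non-sticky contacts shrink smoothly until the water pockets meet. Multiplying the slow shear rate by the frame interval would indeed predict almost nothing left. But an individual contact can collapse abruptly between frames, so these lengths alone cannot establish stickiness.

I will retrack many events, recording flat length, junction width and junction center separation, and use the start of rapid collapse as the threshold. I will request other frame rates and shear rates, plus a non-adhesive control with matching sizes, gap and packing. I also need the packing fraction φ at the equatorial plane in each movie, since it sets junction size.

Then I can compare α = ℓ/√((1−φ)/ρ) between samples, where ℓ is center separation at onset and ρ is droplets per area. Touching junctions give about 2.0, but even the control might give twice that. This expectation rests on one emulsion system, so I will withhold any score until I have seen the control.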